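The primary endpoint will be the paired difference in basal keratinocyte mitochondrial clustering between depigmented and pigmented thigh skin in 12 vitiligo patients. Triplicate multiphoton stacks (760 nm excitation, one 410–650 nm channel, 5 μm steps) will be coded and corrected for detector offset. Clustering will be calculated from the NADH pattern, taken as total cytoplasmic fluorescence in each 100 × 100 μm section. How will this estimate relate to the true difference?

Your measurement depends on cytoplasmic fluorescence representing NADH equally well at both sites. At 760 nm, however, melanin is also excited, and its broad emission falls within your 410–650 nm channel. Basal keratinocytes in pigmented skin are rich in melanosomes, whereas those in established vitiligo lesions have almost none.

This is unlikely to be a small contribution. Melanin is often the brightest signal in the basal layer, and it forms granules and supranuclear caps at spatial scales overlapping those of mitochondrial clusters. A clustering algorithm will count those patterns as mitochondria. Coding and offset correction cannot remove them, and pairing cannot cancel something present on only one side of each pair. Keratin and flavins also enter the channel, but should be much better matched between sites.

Your estimate will therefore combine any true mitochondrial difference with a systematic pigment difference. Most likely, bright melanin caps will inflate apparent clustering in pigmented skin, shifting the depigmented-minus-pigmented value negative. That could create a difference, exaggerate a real decrease, or hide or reverse a real increase. The size, and to some extent the direction, depend on your algorithm and the patients' pigmentation.

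Before fixing this endpoint, separate melanin from NADH, preferably by fluorescence lifetime imaging, since melanin has a dominant very short decay. Alternatively, use a narrow NADH band plus a longer-wavelength channel to identify pigment. Apply comparable masks to depigmented images to check that masking itself doesn't change the score. Without that separation, you cannot interpret the basal-layer difference as mitochondrial.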